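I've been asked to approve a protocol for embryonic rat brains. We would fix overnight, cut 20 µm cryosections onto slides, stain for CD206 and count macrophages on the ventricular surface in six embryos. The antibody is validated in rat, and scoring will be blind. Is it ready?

These cells have only a foothold, and must keep it through many changes of liquid. Anything held that way can leave unnoticed before it is measured. Cultured intestinal glands, for instance, can detach in magnesium-free buffer, probably because their adhesion proteins need magnesium, and hormone readings then mislead. Our washes could likewise leave me reporting too few macrophages.

In mouse embryos, even slide-mounted cryosections lose and displace these cells, whereas gel-covered slices give nearly the living density. For rat I can only suspect this, so I'll pilot first. I'll embed brains in agarose with the ventricles unopened, cut 500 µm vibratome slices, and re-embed each before immunostaining. If littermate cryosections show lower surface density and cells heaped on the glass, we'll switch to the slices.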